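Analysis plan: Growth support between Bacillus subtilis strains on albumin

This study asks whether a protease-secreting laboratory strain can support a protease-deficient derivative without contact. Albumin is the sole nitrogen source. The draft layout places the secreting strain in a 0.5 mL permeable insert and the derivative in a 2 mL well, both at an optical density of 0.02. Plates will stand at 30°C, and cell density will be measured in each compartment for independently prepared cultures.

The usual analysis would score the derivative's growth on a fixed day and read no growth as no sharing. That is unsafe because this layout starts with 80% non-producers. They can draw off the nutrients that producers need to multiply, so sharing itself may leave both strains without measurable growth. We will therefore proceed as follows.

1. We will confirm enzyme dependence by growing each strain alone on albumin. Only the producer should grow well.

2. We will calculate the starting non-producer fraction over both compartments as f = DnVn / (DnVn + DpVp), where D is density, V is volume, and n and p denote non-producers and producers. The primary test of support will move producers to the well, giving f = 0.2. The draft layout, at 0.8, will test for collapse.

3. Because swapping changes position as well as ratio, we will also keep producers in the well and adjust densities to give f = 0, 0.1, 0.2, 0.5 and 0.8, each at three albumin concentrations.

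4. Each producer inoculum will also face cell-free medium. Better growth there will indicate suppression by non-producers beyond simple dilution. Pairings will be repeated on glutamate, where both strains should grow in about three days.

5. Albumin cultures will initially get nine days, extended until each mixture reaches its own plateau. Stopping when pure producers finish could mistake delay for loss. Flat curves will not be called death, since starved Bacillus sporulates.

6. We will plot total yield, summing density times volume, against f. We will separately report non-producer relative fitness as final fraction divided by initial fraction, because their share can rise while yield falls.

We expect a steep decline, but the Bacillus evidence is narrow and other labs' results are mixed. In some organisms, mixtures match or exceed pure producers. Steps 3 and 5 will establish which pattern applies here.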